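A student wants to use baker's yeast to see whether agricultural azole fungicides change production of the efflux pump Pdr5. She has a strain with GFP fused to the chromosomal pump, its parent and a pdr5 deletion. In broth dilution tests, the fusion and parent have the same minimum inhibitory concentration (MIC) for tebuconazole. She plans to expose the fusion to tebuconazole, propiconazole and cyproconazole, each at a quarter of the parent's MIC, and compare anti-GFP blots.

**Question 1. How do her MICs and band intensities arise, and what does the tebuconazole match establish?**

An MIC reflects the cell's background tolerance and the protection supplied by the pump. A band reflects how much pump accumulates under the resulting drug stress. If GFP hinders pumping, both can change. A tag's cost can be undetectable with one compound and severalfold with a close relative, so the match speaks only for tebuconazole. Her planned dose of another azole might halt growth and give a misleadingly weak band. Whether this fusion behaves that way has to be measured.

**Question 2. What should she measure and calculate first?**

She should test parent, fusion and deletion together on all three fungicides, with twofold dilutions spanning the deletion's MIC to twice the parent's. If plates are limited, she can centre the fusion's range about fourfold below the parent's MIC and reach at least 32-fold below it.

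For each compound, loss equals parent MIC divided by fusion MIC, and retained protection equals fusion MIC divided by deletion MIC. A difference of one dilution remains unresolved until it repeats.

**Question 3. Suppose that on one azole the fusion were fourfold below the parent but sixteenfold above the deletion. Could she continue, and how?**

Yes, provided protection is also clear on the other two. An expression reporter need not equal its parent, although there is no validated cutoff. She should redesign it if it approaches the deletion or if she needs native pump activity.

She should run a dose series below the fusion's own MIC for each fungicide and choose exposures from growth curves and blots together. Any mutants built from the fusion must be compared with the fusion, and GFP's cost reported for each compound. Because impairment can shift an induction curve, claims about native dose dependence need transcript measurements in the parent.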